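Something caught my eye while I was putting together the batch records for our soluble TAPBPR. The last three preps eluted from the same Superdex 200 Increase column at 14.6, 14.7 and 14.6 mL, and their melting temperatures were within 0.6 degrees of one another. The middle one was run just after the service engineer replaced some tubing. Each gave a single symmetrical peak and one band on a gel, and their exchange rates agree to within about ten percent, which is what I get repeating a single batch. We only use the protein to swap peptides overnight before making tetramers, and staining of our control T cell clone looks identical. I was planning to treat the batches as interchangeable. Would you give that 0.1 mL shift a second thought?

No, I'd treat the batches as interchangeable. A 0.1 mL shift is within normal run-to-run variation on that column. The tubing work could have contributed, but the third prep came back to 14.6 mL, so ordinary scatter explains it just as well.

Your melting temperatures, exchange rates and control clone staining all agree, and an overnight exchange is forgiving of small rate differences anyway. Note the tubing change in the batch record and carry on making tetramers.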